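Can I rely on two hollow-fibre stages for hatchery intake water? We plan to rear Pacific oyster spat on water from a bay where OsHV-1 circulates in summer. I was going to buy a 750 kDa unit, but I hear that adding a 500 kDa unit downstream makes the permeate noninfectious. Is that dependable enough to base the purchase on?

It is a good enough lead to justify a pilot. With oyster homogenate, 750 kDa alone lets roughly one viral genome in twenty through, and the permeate kills susceptible oysters on injection. Following it with 500 kDa leaves a trace qPCR signal at most, and injected oysters survive. Whether that carries over to another manufacturer's fibres, or to spat continuously bathed in bay water, is something you would have to show.

Borrow bench versions and have a contained laboratory run about 10 ml of full-strength, clarified infected homogenate through them. It should restore each fraction to the original volume, compare feed, retentate and permeate by qPCR, and calculate the dose per oyster. It should then inject 100 µl of permeate into susceptible spat, with feed and seawater controls, record survival and test survivors by qPCR. Add an immersion test using treated summer intake water.

Either cutoff can concentrate virus for monitoring, where recovery is what counts. For protecting stock, pilot the pair and make the purchase conditional on those assays.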